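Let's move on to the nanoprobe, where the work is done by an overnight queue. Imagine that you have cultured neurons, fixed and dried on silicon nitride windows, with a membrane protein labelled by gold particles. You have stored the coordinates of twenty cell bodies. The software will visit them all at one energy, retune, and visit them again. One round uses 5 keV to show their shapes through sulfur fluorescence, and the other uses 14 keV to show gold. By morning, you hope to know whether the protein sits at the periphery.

Which round goes at the top of the queue? Put gold there, for all twenty cells, and leave sulfur to the end.

We tend to think that a fixed, dried neuron cannot move, but a 5 keV scan can make such cells shrink. Take the shape first, and the membrane may have retreated by the time you find the gold. Your surface protein now looks internal. Aligning on the window won't save you, because the window didn't shrink with the neuron.

The suspected cause is dose. For thin samples, it is proportional to fluence times energy times the mass energy-absorption coefficient. Photon for photon, that comes to about ten times more at 5 keV than at 15. The observation is only qualitative, and labs disagree, so scan a spare neuron twice and see for yourself.

Here is your routine. Begin by photographing the targets, and do your focusing and dwell trials on other cells. Pick the lowest energy that gives a good gold peak, and run that entire round, keeping full spectra. If those spectra already give you the shapes, you can stop scanning. If they don't, run the 5 keV round as quickly as a clear outline allows, because the cells remain vulnerable.

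In the morning, photograph them again. Compare their dimensions, and look for warping in the slow scan direction. Fit the spectra, align on a fiducial, and lay the sulfur edge over a native element from round one, such as zinc. If they are more than about a beam width apart, cut the dose, or take the shape from round one or your first photograph.

If you ever substitute lead for gold, there is one more step. Its Mα line at 2.35 keV overlaps sulfur at 2.31. Subtract the lead Lα map, scaled using a sulfur-free standard, but only where the images align. Failing that, draw your outline from phosphorus.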